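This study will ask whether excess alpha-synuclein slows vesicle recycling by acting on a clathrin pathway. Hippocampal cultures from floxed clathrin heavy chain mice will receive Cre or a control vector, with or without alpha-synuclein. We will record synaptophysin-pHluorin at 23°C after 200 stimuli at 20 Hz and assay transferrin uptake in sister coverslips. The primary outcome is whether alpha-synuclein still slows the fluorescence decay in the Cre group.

Each trace comes from a neuron partway through losing its clathrin. Around day four after Cre, about 75% is gone from somata, which largely stops transferrin uptake but barely affects retrieval. Retrieval collapses nearer 90% loss, around day six. An alpha-synuclein effect that persists on day four therefore cannot be assigned to a clathrin-independent route.

Because findings vary among laboratories, we will first calibrate our cultures. Daily through day six, we will quantify somatic and bouton clathrin and plot transferrin uptake and peak-normalized retrieval against it. A block will count only if wild-type heavy chain rescues it, acid quenches the residual fluorescence, and AP2 and dynamin are preserved.

Is deeper depletion certain to settle the matter? No. Depth may not be what separates laboratories, and prolonged loss could act indirectly, so claiming a direct role will require acute inactivation.

We will test alpha-synuclein at the depth that gives a validated block. If none does, we will state the loss that retrieval tolerated and leave the pathway unassigned.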